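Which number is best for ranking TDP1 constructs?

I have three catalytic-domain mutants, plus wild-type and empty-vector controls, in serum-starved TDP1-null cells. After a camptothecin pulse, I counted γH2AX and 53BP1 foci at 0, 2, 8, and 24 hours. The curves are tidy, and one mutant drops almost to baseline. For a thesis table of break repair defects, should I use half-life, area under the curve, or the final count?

All three could give the wrong order. Your markers share a signaling route, and a particular mutant can shed both without rejoining its DNA. The one near baseline most needs checking.

Do neutral comets on all five lines at washout and 24 hours, at least three times independently. Subtract each vehicle mean tail moment from its treated counterpart, and sort your table by the 24-hour difference. It is unclear how widespread this problem is, so count foci alongside at an identical dose. Keep your curves as repair kinetics only where the assays agree.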